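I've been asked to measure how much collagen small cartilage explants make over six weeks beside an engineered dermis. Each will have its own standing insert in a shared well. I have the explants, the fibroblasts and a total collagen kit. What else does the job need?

My kit counts collagen whoever made it. Nematode larvae kept for weeks beside collagen-based skin models can gather cells and matrix despite separate inserts. That isn't established for cartilage, and labs' results disagree, so I need to look for myself.

I'll genetically label the dermal cells, keep explants beside dermis or beside cell-free gel in separate wells, handle them alike for six weeks, and image them before digestion. Labelled cells on an explant would mean separation failed. I'll credit new collagen to the cartilage only once I've seen that separation held.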